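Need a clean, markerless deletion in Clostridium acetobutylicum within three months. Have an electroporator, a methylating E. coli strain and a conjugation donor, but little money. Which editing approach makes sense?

I'd use Cas9 under a tightly controlled inducible promoter, with a repair template carrying the deletion. It works in wild-type cells, needs only primers and cloning once you have the vectors, and can give a mutant in six to eight weeks. Request a system already proven in C. acetobutylicum now, from Addgene or its authors, because transfer paperwork can be the slowest step.

Build two guides separately, each with 700 to 1,000 bp homology arms. Keep the deletion in frame and make sure it removes the guide target. For ATCC 824, pass the plasmids through your methylating strain, which must express the phi3T I methyltransferase from pAN1 or pAN2 to block Cac824I restriction. Resistance to Fnu4HI digestion confirms protection.

Working anaerobically, harvest 60 mL of culture at OD600 0.6 to 0.8, wash in cold 270 mM sucrose with 5 mM sodium phosphate at pH 7.4, and resuspend in 2 mL. Pulse about 0.6 mL with 5 µg of DNA in a 4 mm cuvette at 2 kV, 25 µF and infinite resistance. Recover for four hours in 2×YTG, then select on thiamphenicol at 15 µg/mL or erythromycin at 40 µg/mL, as appropriate. Include an empty vector, since colonies from that alone suggest leaky Cas9, for which a nickase or two-plasmid system helps. If colonies are scarce, try harvesting 300 mL at OD600 0.2 to 0.25 and washing twice, as younger cells may take up DNA better. This doesn't always help, so compare both preparations using the empty vector. Keep conjugation in reserve in case even the control fails.

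Restreak transformants on inducer, screen with primers outside the arms, and sequence the product. Purify mixed colonies, then cure the plasmid with a few antibiotic-free passages. Freeze stocks early and check for amylase halos on starch, because subculturing can lose pSOL1 and solvent production with it.

The best fallback is allelic exchange with codA counterselection on 5-fluorocytosine, which can reuse your arms and avoids Cas9 toxicity, though it takes more screening. Exchange using pyrE is attractive if you already have the mutant host, but needs a final repair step. ClosTron leaves an insertion, so it won't meet your requirement.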